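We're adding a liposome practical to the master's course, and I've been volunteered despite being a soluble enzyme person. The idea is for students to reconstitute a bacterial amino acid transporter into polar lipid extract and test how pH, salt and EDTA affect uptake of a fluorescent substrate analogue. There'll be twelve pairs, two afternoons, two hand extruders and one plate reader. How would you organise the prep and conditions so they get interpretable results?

Purify the protein and pilot everything beforehand, freezing enough proteoliposomes to rescue every pair. On afternoon one, give students pre-extruded lipid to reconstitute at about 1:100 protein to lipid by weight, leaving Bio-Beads in overnight. Demonstrators can then harvest and re-extrude, avoiding queues.

On afternoon two, assign four pairs per variable: pH 6, 7 and 8; 0, 50 and 150 mM NaCl, osmotically balanced with choline chloride; or magnesium, EDTA and both. Everyone runs triplicates, a shared reference condition and protein-free liposomes, with the appropriate driving gradient.

At low salt, stripping divalent cations may destabilise these anionic liposomes and make the transporter look metal-dependent. Keep about 1.5 mM free magnesium in the pH and salt series, and pilot the EDTA condition for leakage with calcein-loaded liposomes.

Stop uptake within the linear range, remove external dye on spin columns, and lyse in one common buffer so pH can't distort fluorescence. Endpoint readings take minutes per plate.

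First, confirm that excess unlabelled amino acid blocks uptake, since many transporters reject fluorescent analogues.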